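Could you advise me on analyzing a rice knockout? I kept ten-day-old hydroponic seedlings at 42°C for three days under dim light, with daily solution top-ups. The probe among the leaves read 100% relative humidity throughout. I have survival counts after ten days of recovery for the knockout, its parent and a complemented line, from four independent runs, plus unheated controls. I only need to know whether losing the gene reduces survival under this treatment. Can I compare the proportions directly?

Counts like yours arise from injury accumulated during heating and the plants' ability to regrow afterward. When the hot air is unsaturated, that injury can include severe shoot dehydration, because days of transpiration can outrun uptake even from a full container. A line with leaky stomata can then appear heat sensitive, and a second humidity is needed to interpret it.

Your canopy air was saturated throughout, and dim light would do little to warm the leaves above it. There was therefore almost no gradient to drive water loss. Go ahead with the direct comparison.

First confirm that the unheated controls of all three lines stayed healthy. Plot survival by line for each run. Fit a binomial model with genotype and run as terms, allowing for extra variation between trays, since neighboring seedlings share conditions. Report the knockout's difference from its parent with a confidence interval, and then check whether complementation restores survival.

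If the knockout does worse and the complemented line recovers, conclude that the gene supports survival at 42°C in saturated air. State that humidity in your methods.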